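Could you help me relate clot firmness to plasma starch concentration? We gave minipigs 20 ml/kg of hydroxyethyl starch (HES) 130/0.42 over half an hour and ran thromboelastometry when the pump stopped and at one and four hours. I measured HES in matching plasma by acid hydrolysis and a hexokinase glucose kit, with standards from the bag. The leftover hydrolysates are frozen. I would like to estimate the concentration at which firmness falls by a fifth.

Your concentrations come from a kit that sees only unsubstituted glucose, and circulating HES becomes more substituted than your standards, mostly before the pump stops. Your threshold would therefore come out low, even using only the earliest samples.

Reassay the hydrolysates and identically processed bag standards with o-toluidine, which also detects substituted glucose. Fit firmness against those concentrations at every time. Expect values roughly 15–30% higher from the first draw through four hours. That range rests on limited pig data, so measure each sample instead of multiplying your old results.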